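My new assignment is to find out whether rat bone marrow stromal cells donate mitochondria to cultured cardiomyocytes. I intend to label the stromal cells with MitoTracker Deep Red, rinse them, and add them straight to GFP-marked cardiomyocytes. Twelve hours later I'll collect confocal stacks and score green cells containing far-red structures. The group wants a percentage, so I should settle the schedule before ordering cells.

I should label the stromal cells a day early, wash them well, and leave them in dye-free medium for about 24 hours before mixing. In some co-cultures, recently stained donors hand over dye passively, and the recipients look as though they have gained mitochondria. If that happened here, my percentage would be inflated.

Whether a day is enough for stromal cells isn't established, so I'll test it. I'll prepare donors rested for 1 hour, donors rested for 24 hours, and unstained donors. Each will condition fresh medium for the full twelve hours. I'll filter those media, put them on cardiomyocytes, and image at my scoring settings, with the unstained-donor medium as baseline.

If only the 1-hour medium stains, I keep the day's rest. If the 24-hour medium stains, I first try less dye or a longer rest. If neither does, my same-day schedule is reasonable.

Medium tells me nothing about dye crossing cell contacts, so I'll also order a mitochondrially targeted fluorescent protein construct for the key result. For now, staining goes in the calendar one day before co-culture.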